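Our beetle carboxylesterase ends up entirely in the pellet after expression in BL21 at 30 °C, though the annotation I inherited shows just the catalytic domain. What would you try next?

I would first run the full sequence through SignalP and DeepTMHMM, because a domain annotation can omit targeting signals. Many insect carboxylesterases are secreted, disulfide-bonded glycoproteins, and a retained signal peptide could explain the pellet. If you find one, reclone from the predicted mature N terminus. Remove any C-terminal helix or GPI signal too, checking the boundaries against an AlphaFold model.

The next suspect is misfolding from fast expression or missing disulfides. Induce at an OD600 of about 0.6 with 0.1 mM IPTG and grow overnight at 16 to 18 °C. In parallel, try an MBP fusion and, if the conserved cysteines are present, SHuffle cells.

Lyse thoroughly, since unbroken cells also pellet, and compare fractions on a gel. Assay the supernatant with 1-naphthyl acetate or p-nitrophenyl acetate against an empty-vector control, as you may have useful activity without a visible band. If mild detergent releases the protein from the pellet, suspect membrane association rather than inclusion bodies.

If a round or two yields nothing active, move to secretion from Pichia or baculovirus-infected insect cells. I would try those before refolding, which is often inefficient for these enzymes.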